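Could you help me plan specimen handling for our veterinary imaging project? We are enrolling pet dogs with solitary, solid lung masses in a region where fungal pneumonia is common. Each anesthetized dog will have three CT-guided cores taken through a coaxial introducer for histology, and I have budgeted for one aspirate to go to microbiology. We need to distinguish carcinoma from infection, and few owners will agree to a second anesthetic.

Give pathology a share of that aspirate. Cores can miss a carcinoma whose cells turn up in the syringe, even though aspirates detect fewer cancers overall.

After coring, aspirate directly through the introducer just before removing it. Keep microbiology's portion sterile and unfixed, and place the remainder in formalin for a cell block, even with excellent cores. Treat malignancy in either as positive.

In people, this may cut misses by about half, but the evidence is thin and may not transfer to dogs. Record how many confirmed cancers only your blocks identify.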